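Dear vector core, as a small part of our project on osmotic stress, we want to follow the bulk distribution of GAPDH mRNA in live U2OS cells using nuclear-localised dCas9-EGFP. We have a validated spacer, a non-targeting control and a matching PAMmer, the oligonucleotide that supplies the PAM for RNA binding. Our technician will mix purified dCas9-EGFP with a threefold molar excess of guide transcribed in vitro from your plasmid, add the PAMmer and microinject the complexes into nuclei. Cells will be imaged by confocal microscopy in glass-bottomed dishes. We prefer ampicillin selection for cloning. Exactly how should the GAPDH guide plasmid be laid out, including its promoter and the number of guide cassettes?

The plasmid will only serve as a template in a tube, which settles most of its design. A U6 promoter would suit expression inside U2OS cells, but your guide needs a phage promoter, and T7 is the ordinary choice. Multiple cassettes can help when guide expression in cells is limiting. Here the technician sets the threefold excess by pipetting, so extra copies would only add recombination-prone repeats and complicate transcription.

The transcript ends matter more. T7 initiates best on guanines, and adding one or two ahead of a validated spacer is generally tolerated. The polymerase will not stop reliably at a U6-style run of thymidines, so the template needs a defined cut at the end of the scaffold. The PAM belongs on the PAMmer and should not be cloned beside the spacer.

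I also considered whether the images could reflect something other than GAPDH mRNA. Binding to the gene should be disfavoured by a PAMmer design that targets a site without an adjacent genomic PAM. Unloaded protein can collect in nucleoli, but preassembly with excess guide limits that. Osmotic stress could redistribute the protein regardless of its target, which your non-targeting control addresses. A single EGFP per transcript would be inadequate for tracking individual molecules, but you want the bulk distribution of an abundant message. None of this calls for a different construct.

Use a high-copy, ampicillin-resistant pUC backbone with one cassette: the T7 promoter (TAATACGACTCACTATA), GG, your validated spacer, the S. pyogenes sgRNA scaffold, and a unique BsaI site oriented to cut back at the scaffold's end. Count any leading spacer guanines towards the GG. Linearise there for run-off transcription, and build the non-targeting guide identically. I am confident this standard layout will serve.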